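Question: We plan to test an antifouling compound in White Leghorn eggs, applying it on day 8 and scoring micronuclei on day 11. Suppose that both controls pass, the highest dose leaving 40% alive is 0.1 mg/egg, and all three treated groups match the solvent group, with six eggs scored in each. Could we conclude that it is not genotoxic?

Best answer: Look at why your doses would go no higher. Any assay that needs living subjects is blind to effects that begin above the lethal dose. Your embryos might be dying at exposures too small to raise micronuclei, so you could be clearing a genotoxin. Benzo[a]pyrene gives just such a false negative.

With strong toxicity under 1 mg/egg, withhold the verdict until you have tried a single application on day 9. That can permit two- to tenfold higher doses and uncover activity, although examples are few and the reason is unknown. Repeating doses over days 8 to 10 has no demonstrated detection benefit.

Find the range anew, going beyond 1 mg/egg if solubility allows, because your old doses would waste any added tolerance. Then test at least three levels up to the new limit, with both controls, and still collect blood on day 11.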